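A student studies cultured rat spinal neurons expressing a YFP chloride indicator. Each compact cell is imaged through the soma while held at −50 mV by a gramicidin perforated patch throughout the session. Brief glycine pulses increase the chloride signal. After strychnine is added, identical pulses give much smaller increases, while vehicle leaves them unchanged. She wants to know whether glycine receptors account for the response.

**When can a blocker give a misleading picture of chloride entry?**

It can do so when membrane potential is free to change. Removing a chloride conductance may depolarize a neuron and increase entry through other routes. The resulting signal can hide inhibition or be mistaken for acidification. Low external chloride and voltage recordings help sort out such cases.

**Could that process be operating in these recordings?**

No. Each cell stays at −50 mV before and during strychnine, and the signal comes from the soma, where voltage is well controlled. The drug may alter the holding current, but it cannot depolarize that membrane. Extra experiments to look for drug-induced depolarization would add nothing here.

**How should she analyze and interpret the responses?**

She should make the ordinary comparison. For each cell, she subtracts the prepulse baseline from each peak and calculates the fraction blocked as 1 − (amplitude with strychnine/amplitude before strychnine). She then compares this with vehicle. The reduction supports the straightforward conclusion that glycine receptors mediate much of the response.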